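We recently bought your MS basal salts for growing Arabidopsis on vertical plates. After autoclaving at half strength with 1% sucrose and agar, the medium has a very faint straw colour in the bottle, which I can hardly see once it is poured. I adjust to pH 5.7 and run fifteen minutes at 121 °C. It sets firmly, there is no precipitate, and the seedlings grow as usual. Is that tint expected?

Yes, a very faint straw tint is normal. Autoclaving browns a trace of the sugar, and agar adds a little colour of its own. It shows more in the bottle because you are looking through a much greater depth of medium.

Your pH and cycle are standard, and with a firm gel, no precipitate and normal growth, there is nothing to change. Just avoid leaving bottles in the hot autoclave for hours, as prolonged heat deepens the colour.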